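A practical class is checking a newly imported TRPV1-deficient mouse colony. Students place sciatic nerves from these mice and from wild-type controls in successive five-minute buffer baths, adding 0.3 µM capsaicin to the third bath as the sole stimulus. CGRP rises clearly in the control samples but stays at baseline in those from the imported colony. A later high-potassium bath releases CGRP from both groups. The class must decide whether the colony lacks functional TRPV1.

Question 1. How do these readings arise?

Answer. Capsaicin opens TRPV1 on sensory fibres, calcium enters, and vesicles discharge CGRP into the bath. Potassium depolarises the fibres without needing TRPV1, showing that both groups have peptide available to release.

Question 2. When can a nerve secretion assay misreport genotype, and is that a risk here?

Answer. It happens when the stimulus bypasses the channel. Lidocaine does this at 30 mM, where wild-type output sinks and knockouts begin secreting, partly through internal calcium stores. Lidocaine tests therefore use 10 mM, at which secretion requires TRPA1 and TRPV1. This class used only submicromolar capsaicin, a selective TRPV1 stimulus, so the lidocaine problem cannot occur.

Question 3. How should the class finish the analysis?

Answer. They should subtract each nerve's second-bath value from its third-bath value and apply a Mann–Whitney test to the two sets of differences. An absent capsaicin response alongside a preserved potassium response supports the plain reading that the colony lacks functional TRPV1.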